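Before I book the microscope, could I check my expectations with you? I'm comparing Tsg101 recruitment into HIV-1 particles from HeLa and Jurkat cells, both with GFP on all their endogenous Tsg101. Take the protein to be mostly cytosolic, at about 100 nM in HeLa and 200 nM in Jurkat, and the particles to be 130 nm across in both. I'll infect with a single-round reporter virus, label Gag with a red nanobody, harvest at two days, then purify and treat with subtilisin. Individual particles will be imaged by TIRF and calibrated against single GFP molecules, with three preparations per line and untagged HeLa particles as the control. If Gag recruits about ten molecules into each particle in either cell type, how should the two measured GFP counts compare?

The counts should be about the same, near ten per particle in both lines, or somewhat lower in both because some GFP never becomes fluorescent.

My one hesitation would be that a bud encloses some cytosol, so it could carry Tsg101 that Gag never recruited, and Jurkat has twice the concentration. How much would that be? A sphere 130 nm across holds roughly 1.2 × 10⁻¹⁸ litres. At 100 nM, that comes to about 0.07 molecules per particle, and at 200 nM about 0.14. Those are generous figures, since the membrane and viral proteins take up some of the space. Even in Jurkat, the concentration at the membrane would need to be about seven times higher to add a single molecule by chance, and your protein is mostly cytosolic.

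So you are comparing roughly 10.07 with 10.14, a difference you won't resolve against the variation between preparations. The untagged particles will give you the background, and the twofold difference in expression shouldn't show in your counts. Go ahead and book the microscope.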